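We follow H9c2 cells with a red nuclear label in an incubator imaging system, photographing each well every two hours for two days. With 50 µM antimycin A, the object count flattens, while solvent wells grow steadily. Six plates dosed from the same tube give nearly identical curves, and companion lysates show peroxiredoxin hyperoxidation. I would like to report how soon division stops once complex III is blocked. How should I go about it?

Most people would fit a breakpoint to each curve and average across plates. That would give a precise answer about your tube. Antimycin is a fermentation-derived mixture, and at this dose one lot can halt H9c2 growth while others leave it nearly intact. Frequent imaging cannot reveal that difference, and hyperoxidation can look the same either way.

The essential change is to put several lots on every plate.

1. Save your present material and assemble about three lots from at least two suppliers, recording their numbers.
2. Image a dilution series of each beside solvent in every independent run. Measure oxygen consumption in sister plates early and late in treatment.
3. Keep to one serum batch, then repeat in another, since serum can alter the response.
4. Convert nuclear counts to doublings with log2(final count/initial count), and subtract the solvent value for each lot separately. Avoid relying on confluence or MTT, because antimycin enlarges these cells. Finish with an EdU pulse, and stain companion wells with Annexin V/7-AAD, using unlabeled cells if the red signals overlap. Caspase-3 assays can miss mild death.
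5. Run ATF4, CHOP and HO-1 for all lots on a shared blot. Unusually strong induction is a warning, though it has no validated threshold.

Pilot the seeding density first. New lots may grow almost like controls, and crowding would flatten those curves too.

Fit your breakpoints as a complex III effect only if the lots agree at doses that block respiration, preferably with myxothiazol agreeing as well. A curve that keeps climbing while respiration stays blocked shows that inhibition is insufficient in your conditions. Plot it on its own.

The evidence for lot differences is narrow, and their frequency and chemical cause are unknown. Your dilution series will show whether they persist at lower doses, and any other cell line needs its own test.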